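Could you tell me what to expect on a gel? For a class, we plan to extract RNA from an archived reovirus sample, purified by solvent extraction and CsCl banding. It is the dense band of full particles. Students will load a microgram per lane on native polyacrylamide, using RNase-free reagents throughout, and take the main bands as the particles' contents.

Degradation is the usual fear, but your RNase-free reagents should take care of that.

You are inferring contents from everything recovered in a fraction, which misleads when accompanying material rivals what is inside. That happens with nearly empty shells. Cellular RNA can survive extraction, banding and even benzonase without a capsid, so their host cargo must be judged against the same gradient position from capsid-free cells.

Your particles, however, are full. Each holds over 23,000 base pairs of double-stranded RNA, which will swamp that background on a stained gel. Expect ten genome segments in large, medium and small groups, with some running close together. Run the gel as planned and read those bands as the packaged genome.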